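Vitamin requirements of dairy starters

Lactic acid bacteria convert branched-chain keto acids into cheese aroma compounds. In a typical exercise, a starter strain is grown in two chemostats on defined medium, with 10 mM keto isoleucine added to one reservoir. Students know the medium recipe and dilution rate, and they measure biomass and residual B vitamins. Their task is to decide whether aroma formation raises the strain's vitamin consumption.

The balance must begin with what each reservoir delivers. Subtracting residual vitamin from the recipe amount assumes that only bacteria remove it, yet keto isoleucine can lower riboflavin in sterile medium. A loss of half or more is plausible at this concentration. That expectation rests on limited evidence from animal cell medium and must be checked in a bacterial formulation. Thiamine behaves differently, forming adducts while its concentration stays nearly constant.

Determine riboflavin in each completed feed by LC-MS with standard addition, both at preparation and over the reservoir's working life. Incubate uninoculated portions under vessel conditions to estimate the chemical loss rate, r. Specific uptake is then [D × (Cin − Cout) − r]/X, where D is dilution rate, X is viable biomass concentration, and Cin and Cout are measured for that chemostat.

When the feeds differ by more than analytical error, correct arithmetic still leaves two variables changed at once. Bring riboflavin back to the control level, verify it, and repeat the culture before linking vitamin consumption to aroma formation.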